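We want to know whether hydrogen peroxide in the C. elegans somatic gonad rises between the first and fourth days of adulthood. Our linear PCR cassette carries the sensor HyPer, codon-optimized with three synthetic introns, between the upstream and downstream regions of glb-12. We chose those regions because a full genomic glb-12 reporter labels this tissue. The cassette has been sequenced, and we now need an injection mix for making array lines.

Sensor readings require expression, and the glb-12 flanks drive somatic gonad expression only alongside the gene's native introns. Swapping in HyPer removed those, and synthetic introns cannot substitute. Injected DNA joins into arrays, so separately supplied introns should land near the promoter, although this mechanism is unproven.

It follows that recloning is unnecessary. Amplify intron 1, introns 2–3 and intron 4 from genomic DNA. Co-inject each short, purified product at 2–6 ng/µL with the cassette at 50 ng/µL and a marker. Measure only animals whose somatic gonad clearly fluoresces.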